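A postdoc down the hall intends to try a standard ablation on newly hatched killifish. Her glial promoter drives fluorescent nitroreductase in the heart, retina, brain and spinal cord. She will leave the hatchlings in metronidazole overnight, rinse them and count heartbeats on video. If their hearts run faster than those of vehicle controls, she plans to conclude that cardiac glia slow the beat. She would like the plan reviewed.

A pulse recorded after such a bath reflects every population the drug has damaged. Nitroreductase makes metronidazole lethal to expressing cells, so her result would mix cardiac loss with any central nervous system (CNS) loss.

In zebrafish larvae with a gfap driver, caudal vein injection removes the cardiac cells with no detectable retinal loss. The support for that sparing is a small amount of fluorescence data from animals possibly chosen for it. Whether it carries over to killifish is unsettled, so she should assume the CNS is exposed.

She should divide siblings among caudal vein metronidazole (starting at 10 mM, kept dark), injected vehicle and a few bath doses. She should then score heart, retina, brain and spinal cord blind, excluding no animals. The route to adopt is the simplest that spares the CNS at equal cardiac loss, with individual screening if sparing varies, or the laser if neither route qualifies.

My recommendation is to replace the overnight run with this comparison, and to credit cardiac glia once laser ablation in separate hatchlings reproduces the rate change against controls lasered at unlabeled heart sites.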